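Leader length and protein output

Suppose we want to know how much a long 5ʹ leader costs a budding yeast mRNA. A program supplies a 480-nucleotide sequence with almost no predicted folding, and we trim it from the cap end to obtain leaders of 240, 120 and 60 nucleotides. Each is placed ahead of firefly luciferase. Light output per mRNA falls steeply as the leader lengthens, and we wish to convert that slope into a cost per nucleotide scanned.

That conversion could charge distance for repression caused by sequence. Selecting against folding can enrich short cytosine-rich motifs that inhibit yeast initiation, and longer leaders carry more of them. Trimming also changes the end that recruits ribosomes.

Rebuild the series, inserting unpaired sequence between a fixed first 45 nucleotides and a fixed start codon context. Exclude known repressive motifs and upstream start codons throughout. Lacking a motif list, forbid adjacent cytosines, although this shortcut is untested. Expect roughly a twofold loss across this range, a provisional benchmark resting on one reporter.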